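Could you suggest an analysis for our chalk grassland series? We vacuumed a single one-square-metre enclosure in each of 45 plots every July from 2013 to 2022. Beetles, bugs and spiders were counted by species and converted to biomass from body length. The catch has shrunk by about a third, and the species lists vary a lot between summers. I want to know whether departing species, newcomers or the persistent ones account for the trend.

I would let each catch supply its own control. Mixing two summers and redealing the individuals at their original totals would recreate your one-third drop and label it noise.

Deal every catch at random into A and B, giving A a Poisson-distributed number averaging half the catch. Redraw if either is empty. Treat A as "before" and B as "after", then swap. Each time, total the biomass of vanished species as a negative, that of new species as a positive, and the change in those common to both. You now have the partition for an interval of zero years.

Keep those very halves for the real intervals, matching letters and starting from each of 2013 to 2017. Drop intervals with only one year pair.

Fit each component against interval, controls included, with random effects for plot and both years. Repeat on 1,000 random subsets without reusing a plot-year within any, and quote the median and central 95% per half-sample.

Look for components moving away from their controls. Finally, refit without the controls to see whether they alone produce the slope.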